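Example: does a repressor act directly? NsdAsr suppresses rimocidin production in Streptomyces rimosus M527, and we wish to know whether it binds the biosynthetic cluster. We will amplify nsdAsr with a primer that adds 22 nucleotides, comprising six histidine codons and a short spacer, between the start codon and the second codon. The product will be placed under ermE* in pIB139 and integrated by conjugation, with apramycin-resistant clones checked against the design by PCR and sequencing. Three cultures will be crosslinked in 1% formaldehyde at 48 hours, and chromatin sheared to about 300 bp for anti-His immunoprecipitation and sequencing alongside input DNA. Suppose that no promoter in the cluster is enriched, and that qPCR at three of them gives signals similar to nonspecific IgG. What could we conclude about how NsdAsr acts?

A negative immunoprecipitation is informative only if the cells contain a tagged protein capable of binding DNA, so the construct is the place to begin. Six histidine codons account for 18 of the 22 added nucleotides, leaving four for the spacer. The insertion is therefore seven codons plus one base. Because it lies between the start codon and the second codon, it shifts the entire downstream coding sequence out of frame. Translation will give a short histidine-bearing leader followed by unrelated residues until a stop codon is reached in the new frame.

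The planned checks would not necessarily reveal this. Apramycin resistance reports the presence of the vector, and PCR and sequencing would confirm a faithful copy of a faulty design. Native NsdAsr, or any protein made by initiation further downstream, would lack the tag and escape capture. Anti-His recovery at the cluster would then resemble IgG whether or not NsdAsr normally binds there. The qPCR depends on the same immunoprecipitation and offers no independent support.

A separate concern is that an N-terminal tag could alter expression or DNA binding. Such a small tag is often tolerated, and it would have to impair the protein substantially to erase all enrichment. That question arises only once a fusion protein is actually made.

Nothing can therefore be concluded about direct versus indirect repression, because the negative result is expected from the frameshift alone. The primer should be redesigned to add 21 or 24 nucleotides, and the full predicted open reading frame translated to check it. Before repeating the experiment, an anti-His blot should show full-length protein at 48 hours, and the tagged construct should suppress rimocidin as an untagged one does. Absent cluster binding would then favour indirect action, particularly if clear peaks elsewhere showed that the immunoprecipitation worked.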